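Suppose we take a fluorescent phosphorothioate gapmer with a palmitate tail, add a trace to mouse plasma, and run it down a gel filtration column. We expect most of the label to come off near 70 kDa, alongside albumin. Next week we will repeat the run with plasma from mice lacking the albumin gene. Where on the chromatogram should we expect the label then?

Many of you will say with the lipoproteins, since the fatty acid needs somewhere to go. But this kind of conjugate can stay mainly at 60–80 kDa in albumin-knockout mouse plasma. A column sorts by size, and albumin has company at that size.

Who might hold it? Possibly histidine-rich glycoprotein, which is scarcer but tight: the human protein binds with low-nanomolar affinity, tail or no tail. Or it could be something plentiful and weaker, like transferrin. Remember also that knockout plasma has roughly double the amount of nearly every other protein.

To shortlist candidates, divide each one's binding-site concentration by its Kd, then redo the ranking without albumin, using the changed concentrations. Next, confirm that albumin is absent and run both plasmas side by side, with free probe and the tailless oligonucleotide as controls. A surviving peak, separate from free probe, shows that other proteins can produce it, though albumin may still be the carrier in normal mice.

So plan for the peak to stay, and call it a 60–80 kDa complex until selective depletion and add-back give you a name.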